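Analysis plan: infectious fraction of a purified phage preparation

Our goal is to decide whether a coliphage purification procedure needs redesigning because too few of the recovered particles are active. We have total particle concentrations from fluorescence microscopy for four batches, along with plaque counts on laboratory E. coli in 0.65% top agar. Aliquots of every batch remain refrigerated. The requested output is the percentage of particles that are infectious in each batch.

Plaque counts arise when individual phages multiply and spread through a gel far enough to clear visible patches. Overlays of 0.5–0.75% can suppress those counts severalfold while microscopy totals are unaffected. Dividing our existing figures could therefore condemn a sound purification procedure.

We will first retiter the aliquots, starting from 0.3% bacteriological agar on a 1.5% base. Equally dilute agarose is an unsuitable shortcut, since it can yield fewer plaques with diameters reduced by half or more.

Because the effect is poorly documented across phages, we will apply no assumed correction factor. Three independent runs will each compare duplicate platings of a shared dilution series at 0.2%, 0.3% and 0.5% agar, with constant host density, layer volume and incubation. We will locate the plateau in log titer and use its softest stable, countable overlay for every batch.

Titer will be plaques / (mL plated × dilution), and the reported percentage will be 100 × titer / particles per mL. We will label this the plaque-forming percentage, since even plateau counts may miss infectious particles.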